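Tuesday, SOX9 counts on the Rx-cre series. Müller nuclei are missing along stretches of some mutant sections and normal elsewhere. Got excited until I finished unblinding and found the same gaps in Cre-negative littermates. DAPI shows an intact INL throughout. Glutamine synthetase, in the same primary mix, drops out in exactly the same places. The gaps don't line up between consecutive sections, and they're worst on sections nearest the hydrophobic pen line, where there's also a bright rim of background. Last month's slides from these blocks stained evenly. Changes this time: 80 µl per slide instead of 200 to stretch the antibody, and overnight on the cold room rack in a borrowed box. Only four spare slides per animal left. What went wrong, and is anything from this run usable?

The sections almost certainly dried during the primary incubation. With only 80 µl and a box that probably didn't seal under the cold room fans, the liquid retreated from the pen line. That explains the bright rim and both markers vanishing together over an intact INL, regardless of genotype. A tilted rack could have contributed, in which case the gaps should favor one end of each slide.

The counts can't go into the genotype comparison, since partial drying could dim nuclei even in normal-looking stretches. Evenly stained central sections are fine for a qualitative look, and DAPI should still give me layer thickness.

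For the rerun:

- I'll go back to 200 µl, in a sealed box with wet towels, on a shelf I've checked is level.
- If antibody is tight, I'll draw smaller wells around fewer sections, or use 100 µl under a Parafilm coverslip.
- I'll leave a blank slide with buffer in the box overnight first, then stain one control spare before committing one slide per animal.

Restaining a failed slide is worth a try, though drying artifacts often persist, so recutting any tissue left in the blocks is the better fallback. Since I've now unblinded myself, I'll have someone recode the slides before I count.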